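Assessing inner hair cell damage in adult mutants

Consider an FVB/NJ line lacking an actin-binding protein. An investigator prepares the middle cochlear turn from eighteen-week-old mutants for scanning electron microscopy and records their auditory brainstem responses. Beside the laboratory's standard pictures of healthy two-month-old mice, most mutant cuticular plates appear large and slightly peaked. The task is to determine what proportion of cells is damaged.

The answer depends chiefly on the age of the reference animals. Healthy FVB/NJ plates can become enlarged and knobbed by about four months, sometimes enough to resemble swollen mutant plates. Neither adulthood nor good hearing guarantees a stable surface, and a two-month standard can therefore exaggerate damage.

Begin with eighteen-week wild types of the same background, photographed in the middle turn at a fixed angle. Record area and knob presence as separate features, and derive the criteria from these animals. A rule that condemns many controls is probably measuring age.

Uncertain bulges require an interior view. In radial transmission electron micrographs, an aged plate is dense throughout, whereas a diseased one may be interrupted or shifted sideways. Confocal labeling offers support: central gaps in actin and spectrin that contain microtubules suggest remodeling, although this sign needs validation in controls older than two months.

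Finally, divide affected cells by cells examined, separately for plates and bundles, and plot each fraction against response amplitude loss at the corresponding frequency. The age effect is known from one colony and should not be presumed in other strains or outer hair cells.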